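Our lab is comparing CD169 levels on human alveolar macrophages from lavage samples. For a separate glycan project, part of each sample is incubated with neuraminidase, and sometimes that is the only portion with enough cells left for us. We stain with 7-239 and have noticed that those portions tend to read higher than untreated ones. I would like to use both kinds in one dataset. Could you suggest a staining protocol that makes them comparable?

Most people would first add more antibody or extend the incubation until the signal stopped increasing. Nobody has established that this closes the gap, and a flat titration curve can still leave receptors unseen. CD169 attaches to sialic acids on its own membrane, which can obstruct even a nanomolar binder such as 7-239. Your treated portions may simply have more of their receptor exposed.

Changing the clone matters most. Try 7D2, which gains little signal after desialylation even though it, too, blocks ligand binding. The supporting evidence is narrow and comes from engineered mouse cells, so qualify it on your more plentiful lavage samples.

First, make paired aliquots. Give one Clostridium perfringens neuraminidase at 0.4 U/ml for an hour at 37 °C, and give its partner the same incubation without enzyme. Look for weaker MAL-II staining to show that digestion worked.

Next, block Fc receptors and titrate 7D2 and 7-239 on each aliquot. Keep the clones in different tubes, because one probe can change another's binding. Alveolar macrophages are strongly autofluorescent, so measure background for both conditions and subtract it from each median.

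Then divide treated by untreated fluorescence for each clone, and divide the ratio for 7-239 by the ratio for 7D2. This gives a rough index of unmasking. A reproducible value above one, with 7D2 nearly constant, indicates improved access to about the same quantity of CD169.

Finally, check that treated cells bind more GM3 liposomes and that blocking CD169 prevents the binding. Scaling those data to 7-239 would erase part of the change.

If 7D2 agrees closely within pairs, use it for the combined dataset and keep a record of each sample's treatment. If both clones rise appreciably, hold off until surface biotinylation and immunoblotting have clarified abundance. In either case, keep your existing treated and untreated 7-239 readings apart.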